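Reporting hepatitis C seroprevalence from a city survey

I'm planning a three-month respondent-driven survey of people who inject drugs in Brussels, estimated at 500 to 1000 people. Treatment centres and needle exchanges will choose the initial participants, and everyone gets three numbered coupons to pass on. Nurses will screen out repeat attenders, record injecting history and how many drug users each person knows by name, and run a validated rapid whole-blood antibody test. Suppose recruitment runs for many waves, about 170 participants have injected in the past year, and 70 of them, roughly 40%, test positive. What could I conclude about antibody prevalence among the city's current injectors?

I start with 70 out of 170, or 41%, which would carry a 95% margin of about seven points in a simple random sample. Recruitment chains cluster similar people, so a rough design effect of two widens that to ten or eleven points.

Well-connected people will be over-recruited, and they may have had more exposure, so how far could weighting move the estimate? Suppose half my sample knows five users and half knows fifteen, with prevalences of 36% and 46%. Inverse network-size weighting gives 38.5%. Even a split of 26% and 56% only brings it to 33.5%. It would take a very steep gradient, or a few influential people reporting tiny networks, to change the picture. I would expect a shift of a few points.

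Could the pool run low? I would be sampling roughly 17 to 34% of it, enough to strain the assumption of sampling with replacement but not to exhaust recruitment. This slightly reduces the weighting correction needed, and successive-sampling weights handle it. Many waves should also dilute the influence of service-chosen seeds, unless some groups barely mix.

So I would conclude that about 40% of the city's past-year injectors reachable through these networks have hepatitis C antibodies, with a plausible range of roughly 30 to 50%. I would report the weighted estimate and its interval beside the crude figure, using population sizes of both 500 and 1000. That measures past or present infection, and estimating active infection would require RNA testing.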